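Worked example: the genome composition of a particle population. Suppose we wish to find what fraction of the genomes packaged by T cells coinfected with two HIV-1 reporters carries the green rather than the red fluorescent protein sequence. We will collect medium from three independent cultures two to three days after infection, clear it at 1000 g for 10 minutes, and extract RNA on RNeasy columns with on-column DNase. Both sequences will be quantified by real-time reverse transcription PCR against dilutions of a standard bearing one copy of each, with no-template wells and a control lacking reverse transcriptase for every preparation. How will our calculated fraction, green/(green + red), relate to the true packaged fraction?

The shared standard puts both sequences on the same copy-number scale, while DNase and the controls guard against counting DNA or reagent contamination. Both genomes travel in the same kind of particle, so extraction losses cancel in the fraction.

A 1000 g spin does not remove RNA released by dead cells, so we should ask whether this could shift the result. It would have to be both abundant and different in composition from the packaged RNA. Naked RNA is rapidly degraded by the ribonucleases in serum-containing medium, whereas virion RNA is protected and accumulates. Any leaked RNA that survives also comes from the same infected cells and should have a broadly similar mix of reporters. As a rough illustration, if it supplied 5% of the signal and was 40% green against a packaged value of 30%, we would measure 30.5%. That shift is smaller than ordinary PCR variation.

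Our calculated green/(green + red) will therefore closely estimate the true packaged fraction, within the scatter of the three cultures.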